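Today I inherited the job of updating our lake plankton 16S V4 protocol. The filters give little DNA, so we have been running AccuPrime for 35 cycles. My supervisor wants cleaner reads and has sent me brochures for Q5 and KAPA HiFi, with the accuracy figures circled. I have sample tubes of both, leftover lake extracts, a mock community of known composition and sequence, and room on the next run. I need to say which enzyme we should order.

Ordering by the circled figures could leave us with more false variants than we have now. Those figures concern wrong bases, and denoising will remove roughly nine in ten of those anyway. They tell me nothing about chimeras, made when half-finished strands prime on related genes, and our caller will miss many of them.

I expect KAPA and AccuPrime to make fewer chimeras than Q5, though the evidence is slim and conditions matter. KAPA can also give low yields and primer dimers, which worries me with these filters.

I will therefore run all three on the mock and lake extracts at 25, 30 and 35 cycles. From the mock references I will build every two-parent chimera, then count reads at least three bases closer to one than to any reference. Dividing by total reads and multiplying by 100 gives my main figure. I will score base errors on the rest, before and after denoising, and check our caller's catch rate. Chimeras, denoised errors and usable yield will settle the order, with cycles kept as low as possible.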